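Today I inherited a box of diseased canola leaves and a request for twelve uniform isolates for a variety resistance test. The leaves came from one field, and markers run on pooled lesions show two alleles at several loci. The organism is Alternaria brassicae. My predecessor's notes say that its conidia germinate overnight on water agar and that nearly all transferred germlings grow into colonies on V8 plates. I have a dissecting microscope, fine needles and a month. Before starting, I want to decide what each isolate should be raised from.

Two alleles appear in a pooled sample when different genotypes have infected the plants and their DNA is extracted together. I therefore need to separate them, and the normal way is to start each culture from one spore.

That route becomes a problem with clubroot, the other canola disease I handle. Its agent grows only in living hosts, so a lone resting spore has to infect a root, and most attempts fail. There I would take all the spores from one intact, washed gall cell. They usually establish and give a nearly pure isolate, which I would then verify by sequencing.

Here, though, the conidia grow on agar and almost every germling survives transfer. No seedling infection stands between the spore and the culture. Nor are these spores packed inside host cells that I could pick.

So I will spread a dilute suspension on water agar, find well-separated germinating conidia tomorrow, and move each onto its own V8 plate. I will take a few spares and sample across different leaves.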